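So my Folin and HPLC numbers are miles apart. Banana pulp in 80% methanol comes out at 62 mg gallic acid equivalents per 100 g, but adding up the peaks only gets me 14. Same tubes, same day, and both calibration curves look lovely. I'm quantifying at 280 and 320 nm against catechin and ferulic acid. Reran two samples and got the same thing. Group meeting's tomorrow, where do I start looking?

Start at the solvent front, looking for dopamine. Banana is rich in it, it reacts strongly with Folin, and it barely sticks to C18. A fourfold gap is plausible with both methods working, because Folin measures reducing capacity.

- Inject dopamine at 280 nm, starting near 100% aqueous if your column allows, and quantify it against its own standard.
- Ascorbate also inflates Folin. Remove the methanol, treat with ascorbate oxidase and measure the drop.
- Condensed tannins smear into a hump that peak sums miss. Check the baseline, then try DMAC or butanol-HCl.
- Your units differ, so run catechin through Folin to compare like with like.

Tomorrow, present the numbers as "Folin reducing capacity" and "sum of quantified phenolics", with dopamine as your first follow-up.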